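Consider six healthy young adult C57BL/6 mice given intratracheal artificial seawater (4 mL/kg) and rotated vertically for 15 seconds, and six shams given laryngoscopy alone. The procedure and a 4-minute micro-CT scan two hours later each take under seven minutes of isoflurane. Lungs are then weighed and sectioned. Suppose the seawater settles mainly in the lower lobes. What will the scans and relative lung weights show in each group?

Your dose is about 100 µL in a 25 g mouse, a substantial load for lungs weighing roughly 150 mg. Seawater has over three times the osmolality of plasma, so it initially draws more water into the alveoli and also disrupts surfactant. Some fluid will be absorbed within two hours, but clearance is unlikely to remove that much salt and water so quickly.

Could isoflurane produce the same picture? It would have to cause appreciable oedema in two exposures of under seven minutes, which is implausible in healthy mice. Anaesthesia can cause slight dependent atelectasis, but that adds essentially no weight, and your shams receive the same exposure.

Expect the seawater mice to show patchy ground-glass opacity and some consolidation, mainly in the lower lobes, with higher attenuation, less aerated volume and relative sparing of the upper lobes. Their lung-to-body-weight ratios should be clearly higher, although weighing whole lungs averages affected and spared tissue. Shams should have essentially clear scans and normal relative weights, roughly 5 to 7 mg/g. You can reasonably attribute the difference to retained seawater and the oedema it induces.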